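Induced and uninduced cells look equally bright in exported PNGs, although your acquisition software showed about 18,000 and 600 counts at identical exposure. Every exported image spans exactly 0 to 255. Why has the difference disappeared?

The export almost certainly autoscaled each image, mapping its own darkest pixels to 0 and its brightest to 255. Both 600 and 18,000 counts therefore become white, although the uninduced cells probably look grainier.

Your original files should still hold the difference. Open them in Fiji, use Set in Brightness/Contrast to give every image the same range, say 0 to 20,000, and export copies. The uninduced cells should then look nearly black. If you need to show them, add a labeled panel with enhanced contrast.

Measure only on the raw files or 16-bit TIFFs, subtracting background first, since camera offset could be a sizable part of those 600 counts. If you kept only the PNGs, you'll need to reimage.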